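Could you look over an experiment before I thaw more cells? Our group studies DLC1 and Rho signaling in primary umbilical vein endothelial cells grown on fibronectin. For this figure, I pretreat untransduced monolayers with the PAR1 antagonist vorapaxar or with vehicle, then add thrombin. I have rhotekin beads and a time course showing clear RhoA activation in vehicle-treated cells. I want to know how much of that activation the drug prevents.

Go ahead with the beads. A lysate becomes a poor guide when a regulator suppresses one pool of Rho and leaves the total intact. Overexpressed DLC1 can do that at the endothelial basal membrane, which then needs direct imaging. Your treatment blocks the main thrombin receptor, cutting the input to Rho across the cell, so a bulk measurement suits the question.

Set up four conditions at equal confluence: vehicle and vorapaxar, each with and without thrombin. Keep solvent concentration and pretreatment time identical. Harvest at the peak of your existing time course, work quickly in the cold, and put equal protein onto the beads. Reserve an aliquot of each lysate for total RhoA.

Using unsaturated exposures, divide each pulled-down band by its total RhoA band. Subtract the matching unstimulated ratio to obtain the thrombin-induced increase. The fraction prevented is 1 − (increase with drug / increase with vehicle).

Repeat with at least three independent cultures and report that fraction with its uncertainty. You can interpret it directly as inhibition of cellular RhoA activation.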